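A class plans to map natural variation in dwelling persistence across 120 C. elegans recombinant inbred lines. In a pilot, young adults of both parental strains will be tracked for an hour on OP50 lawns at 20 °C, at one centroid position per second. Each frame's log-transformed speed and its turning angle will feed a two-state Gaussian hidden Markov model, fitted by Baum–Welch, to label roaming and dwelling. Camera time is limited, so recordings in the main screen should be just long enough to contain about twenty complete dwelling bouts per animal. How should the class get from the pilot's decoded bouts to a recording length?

The tempting calculation is to add the mean decoded dwelling and roaming durations and multiply by twenty. We need both, since each new dwelling bout requires an intervening roam. But first we have to ask whether a decoded bout is the same thing as a behavioural one.

Roaming and dwelling typically last from tens of seconds to many minutes. At one frame per second, we also resolve brief pauses, reversals and short forward runs within those states. Our model assumes that frames are independent given the state, so it treats several correlated fast frames as strong evidence of a switch. Baum–Welch can learn persistent states, but nothing obliges it to choose those over moving versus paused. Log speed makes matters worse by stretching the near-zero range, where centroid jitter dominates both speed and turning angle.

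Would the error at least be shared between strains? Not necessarily. A slower parent spends more time near the noise floor, and a parent that makes more brief excursions gets its dwelling cut into more pieces. We could end up mapping those traits as persistence. We would also underestimate the recording length: if each real bout were split into five, twenty decoded bouts would represent only four. More pilot animals would simply make that wrong answer more precise.

Fragmentation is therefore a serious enough risk that we should not size the screen from the raw decoding. We should average speed and turning over roughly ten-second windows, fit one model to both parents, and check its bouts against hand-scored tracks from each. Once they agree, we divide total tracked time by the number of entries into dwelling for each parent, which retains the time in long bouts cut off by the recording. We then take about twenty-one times the longer cycle time, treating it as a minimum because some recombinant lines may exceed both parents. If that comes to several hours, we should collect the twenty bouts across several animals per line.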